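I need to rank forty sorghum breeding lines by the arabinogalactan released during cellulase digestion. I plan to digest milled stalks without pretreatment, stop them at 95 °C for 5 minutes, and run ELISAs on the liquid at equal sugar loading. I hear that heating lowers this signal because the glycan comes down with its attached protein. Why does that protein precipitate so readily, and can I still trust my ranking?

Protein precipitation is a reasonable guess, though heat might instead free other carbohydrate that dilutes the arabinogalactan in each well. The drop itself is substantial in raw corn stover and switchgrass incubated without enzyme. Whether your sorghum digests share it needs checking.

Split duplicate digests from several lines, heat half, chill half, clarify, and compare arabinogalactan and rhamnogalacturonan-I signals. If they agree, keep your stop. If heating lowers them, try 5 minutes on ice, cold clarification and freezing. Cellulase survives this, so rank from chilled digests once you confirm that adding it to clarified enzyme-free liquid just before coating leaves both signals unchanged.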